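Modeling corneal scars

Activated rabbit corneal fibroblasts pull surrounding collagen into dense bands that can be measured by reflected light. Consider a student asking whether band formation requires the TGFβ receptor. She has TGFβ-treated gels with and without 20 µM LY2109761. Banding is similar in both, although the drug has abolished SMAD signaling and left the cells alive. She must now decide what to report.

Ordinarily, silent SMAD and good survival would validate the dose, but neither reveals stimulation by the inhibitor. Its dose response can be U-shaped: around 2 µM restrains remodeling, whereas 20 µM provokes it through MEK–ERK, even without TGFβ. Those values come from limited dermal fibroblast evidence and need checking in corneal cells. Before reporting receptor independence, measure banding across threefold dilutions from 20 to 0.25 µM, including inhibitor-only gels and matched vehicle. If the drug alone increases banding, it is contributing. Use the lowest nontoxic concentration that suppresses banding and SMAD without elevating phospho-ERK.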